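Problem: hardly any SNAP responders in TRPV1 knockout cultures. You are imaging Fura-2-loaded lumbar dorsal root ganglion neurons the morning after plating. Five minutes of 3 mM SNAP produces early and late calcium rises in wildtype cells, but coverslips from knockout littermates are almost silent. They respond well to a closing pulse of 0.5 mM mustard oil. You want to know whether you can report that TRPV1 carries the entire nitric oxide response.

The late responses have vanished along with the early ones, and late responses normally run through TRPA1. Deleting TRPV1 can almost eliminate them, possibly because its activity maintains TRPA1 function. A strong mustard oil pulse cannot show that sensitivity is normal.

First, compare deletion with blockade. Split onsets at about one minute, and treat wildtype cells with 1 µM BCTC or 100 µM AP-18 from three minutes before SNAP. If BCTC removes early responses but spares most late ones, while AP-18 removes the late ones, suspect impaired TRPA1 in your knockout.

Next, attempt rescue with ten minutes of 100 µM forskolin plus 50 µM m-3M3FBS, alongside untreated knockouts. Recovery may be partial. Sensitized double knockouts should stay at background yet respond to ATP. Simply adding untreated coverslips may collect only background, roughly one cell in a hundred.

Support for this collapse is limited, and findings vary among labs. It does not extend to all weak agonists, since lidocaine and hemin still activate many TRPV1 knockout neurons. Pilot each compound across genotypes, scoring both response size and frequency.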